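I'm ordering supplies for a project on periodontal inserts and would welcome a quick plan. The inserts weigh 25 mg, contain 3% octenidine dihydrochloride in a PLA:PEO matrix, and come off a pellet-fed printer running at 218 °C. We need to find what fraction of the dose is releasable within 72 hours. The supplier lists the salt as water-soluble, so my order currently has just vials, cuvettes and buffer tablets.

Add Tween 20 and test release in a 2 wt% solution. Your supplier describes unheated salt, whereas printing can leave it sparingly soluble, though still potent. A plain medium might reveal only a trace of a largely releasable dose. Heat some drug at 218 °C for the printer's residence time and measure how much dissolves in the Tween solution at 37 °C. Give each insert enough liquid to dissolve triple its dose. Evidence is scant, particularly for buffers, so include water and buffer for comparison, plus culture medium because Tween probably overstates delivery to gums.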